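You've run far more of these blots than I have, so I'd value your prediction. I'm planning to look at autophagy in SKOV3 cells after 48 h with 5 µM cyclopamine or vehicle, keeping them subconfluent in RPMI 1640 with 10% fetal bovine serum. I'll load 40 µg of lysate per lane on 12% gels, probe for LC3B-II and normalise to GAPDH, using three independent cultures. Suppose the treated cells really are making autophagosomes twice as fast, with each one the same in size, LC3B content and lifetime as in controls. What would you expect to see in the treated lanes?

LC3B-II is made when LC3B is lipidated onto forming autophagosomes, and it disappears through recycling or lysosomal digestion. The band therefore reports the standing pool, which is roughly formation rate multiplied by LC3B content per autophagosome multiplied by lifetime.

Could altered degradation confuse things? A lysosomal block also strengthens the band, but it does so by extending lifetime, and you've specified that lifetime is unchanged. That leaves formation as the only term that moves. Autophagosomes turn over in minutes to hours, so by 48 h the pool should have caught up with the new rate.

I'd expect the treated lanes to show about twice the LC3B-II to GAPDH ratio of vehicle. Look for the lower band, at an apparent 14 to 16 kDa, beneath LC3B-I at about 16 to 18 kDa. LC3B-I itself may fall or hold steady, depending on resupply. Your three cultures will scatter around twofold, and you'll want short exposures to keep GAPDH in its linear range with 40 µg loaded.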